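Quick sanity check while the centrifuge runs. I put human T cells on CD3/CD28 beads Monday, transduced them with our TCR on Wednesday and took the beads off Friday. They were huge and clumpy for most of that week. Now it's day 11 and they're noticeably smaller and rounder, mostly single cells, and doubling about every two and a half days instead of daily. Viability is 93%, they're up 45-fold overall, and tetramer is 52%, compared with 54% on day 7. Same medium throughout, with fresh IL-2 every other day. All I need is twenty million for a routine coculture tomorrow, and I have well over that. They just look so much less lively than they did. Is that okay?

Yes, that's just how healthy T cells should look on day 11. Once the beads come off and activation fades, the blasts shrink, round up, stop clumping and divide more slowly. With 93% viability, 45-fold expansion and essentially unchanged tetramer staining, you have a good batch. Partly rested cells often give a cleaner coculture, too, because background activation is lower.

Keep them at around one million per mL tonight. Tomorrow, wash out the IL-2, recount, and allow for the 52% tetramer-positive fraction if your effector-to-target ratios are based on specific cells. This is also a good time to freeze the spares, since growth will keep tapering off without restimulation.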